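Dear student,

How can a gene contribute to a cell's death when deleting it saves nothing? Stationary-phase yeast die in glucose without other nutrients, and the customary dose is about ten times what full killing requires. Some deletions that protect at a lower dose look useless at the customary one, possibly because excess sugar bypasses individual pathways.

A process driven much harder than necessary can suffer a real setback and still deliver its full result. Keep that in mind as we turn to your plan.

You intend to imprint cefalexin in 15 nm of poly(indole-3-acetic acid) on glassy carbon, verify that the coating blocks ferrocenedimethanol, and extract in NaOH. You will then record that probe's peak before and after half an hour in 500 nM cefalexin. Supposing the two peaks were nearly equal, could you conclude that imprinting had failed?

Your peak, like the yeast's death, may survive a considerable setback. Easy electron transfer corresponds to the surplus glucose, and bound cefalexin to the deletion. Extraction leaves a porous layer perhaps half as thick, which barely restrains ferrocenedimethanol, probably because this probe exchanges electrons at a distance and feels no repulsion from the carboxylates. Equal peaks are thus expected even with occupied sites, and you might discard a good polymer. Blocking before extraction offers no reassurance.

The yeast worker lowers a dose, but you must change the probe to one that the extracted film continues to restrain. Use 10 mM ferricyanide in phosphate at pH 7.4, and welcome its suppressed signal. After 30 minutes in stirred 0.1 M NaOH, its peak should have risen but remain well short of the bare electrode's. Run non-imprinted films alongside, and judge imprinting by the margin: good films can lose about half their current on rebinding, and controls about a sixth.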